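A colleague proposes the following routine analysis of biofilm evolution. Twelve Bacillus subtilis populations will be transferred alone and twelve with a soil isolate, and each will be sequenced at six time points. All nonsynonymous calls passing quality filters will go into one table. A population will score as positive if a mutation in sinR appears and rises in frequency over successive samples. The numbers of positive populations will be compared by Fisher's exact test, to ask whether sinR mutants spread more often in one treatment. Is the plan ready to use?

Yes, the plan suits its question. Pooling calls across a time course needs care when parallelism is measured as overlap between whole gene sets, as with the Jaccard index. There, a mutation seen once in a gene that the other population lacks enlarges the union without adding to the intersection. Similarity falls, and a treatment comparison has to be run with and without such mutations before it can support a claim about lasting change.

Here, however, the outcome is the number of populations in which one named gene mutated and rose in frequency. The denominator is twelve populations per treatment, however many other genes turn up briefly in the table. A sinR mutation detected in just one sample cannot meet the requirement to rise over successive samples, either. Deleting every single-sample call would therefore leave all the scores unchanged.

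Each population contributes one independent yes or no, so Fisher's exact test is appropriate. Keep the pooled table, score the trajectories as proposed, and report the two proportions with the test as a result about sinR.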